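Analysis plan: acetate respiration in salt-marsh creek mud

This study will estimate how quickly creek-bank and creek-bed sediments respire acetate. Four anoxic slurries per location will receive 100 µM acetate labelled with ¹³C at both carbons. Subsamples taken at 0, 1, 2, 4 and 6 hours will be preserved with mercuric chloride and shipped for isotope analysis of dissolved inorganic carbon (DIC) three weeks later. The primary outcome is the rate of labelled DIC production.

At every sampling, including zero, we will immediately freeze a paired, unpoisoned aliquot at −20 °C and later measure its labelled acetate. Mercury may not stop respiration in stored vials, so fitting DIC alone could include carbon released after sampling.

For each vial, excess ¹³C equals [DIC] × (sample ¹³C atom fraction − natural atom fraction). Values exceeding twice the labelled acetate lost since time zero, beyond combined measurement error, will be excluded and reported before rates are fitted. Shortfalls are expected because cells also assimilate acetate, so small failures may escape detection.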